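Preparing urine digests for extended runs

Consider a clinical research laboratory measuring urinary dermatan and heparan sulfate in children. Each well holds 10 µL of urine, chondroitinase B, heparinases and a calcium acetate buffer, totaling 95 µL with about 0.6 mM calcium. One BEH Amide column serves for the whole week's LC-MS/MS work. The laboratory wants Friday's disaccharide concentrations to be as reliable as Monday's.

After incubation, add 5 µL of 50 mM EDTA per well, checking that the resulting 2.5 mM exceeds calcium and magnesium together. Its job is column protection. With heat inactivation alone, separation may soon deteriorate, and overlapping isomers then exaggerate concentrations. Next, heat for 10 minutes at 95 °C, centrifuge, and filter through regenerated cellulose, as polyethersulfone and polypropylene plates can bleed polymers. Add an equal volume of acetonitrile. The protection is only informally documented, so validate the assay in urine and check a control's resolution all week.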